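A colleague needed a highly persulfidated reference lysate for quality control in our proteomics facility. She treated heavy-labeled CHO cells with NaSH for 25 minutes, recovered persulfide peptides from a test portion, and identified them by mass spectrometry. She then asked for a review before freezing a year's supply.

Those identifications could all be basal. Short sulfide treatments sometimes increase hardly any sites, although polysulfide or hours of slow-release donor increases most. Findings vary among labs, and for untested reasons sulfide salts do raise total persulfidation in some cells after 1 to 24 hours.

She should compare both NaSH and Na₂S₄ (200 μM, 30 minutes) with light-labeled vehicle controls, correcting ratios against unenriched input. If polysulfide alone produces a shift, she should make the reference with it. Two flat distributions would call for checking reagents, enrichment, and normalization.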